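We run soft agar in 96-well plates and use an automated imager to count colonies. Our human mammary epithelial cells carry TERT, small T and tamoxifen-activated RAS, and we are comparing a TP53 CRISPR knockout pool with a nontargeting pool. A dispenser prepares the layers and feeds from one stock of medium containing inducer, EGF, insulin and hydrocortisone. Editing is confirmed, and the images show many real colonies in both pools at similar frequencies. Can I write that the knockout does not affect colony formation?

Writing that now could turn a permissive culture condition into a false claim that p53 is irrelevant. With those three supplements always present, your nontargeting cells may form colonies despite intact p53. An imager is just as vulnerable to that background as a person counting by eye.

Prepare a second stock containing inducer but no EGF, insulin or hydrocortisone. Flush the dispenser, wash the cells in supplement-free medium, and use the new stock for the base, cell layer and overlay. After three days, switch to complete medium with inducer and refeed every two to three days.

Match volumes carefully. Equilibrated concentration is roughly feed concentration × feed volume ÷ total well volume, so 100 µL over 100 µL of agar initially supplies about half strength.

Three days is a working duration from one shRNA system, so pilot both schedules in your plates, including uninduced wells. Look for few nontargeting colonies and many knockout colonies. If both pools fail, check viability and shorten the deprivation. Mention the deprivation in your conclusion, because stress tolerance may contribute.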